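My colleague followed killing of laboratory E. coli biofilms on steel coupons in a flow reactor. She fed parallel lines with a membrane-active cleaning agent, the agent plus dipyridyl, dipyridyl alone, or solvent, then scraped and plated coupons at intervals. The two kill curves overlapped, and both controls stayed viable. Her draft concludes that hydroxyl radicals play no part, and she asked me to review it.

The conclusion needs evidence that dipyridyl suppressed radicals in the biofilms receiving both chemicals. The healthy chelator control does not supply it. Dipyridyl can be benign alone yet amplify radical signal, DNA damage and killing under membrane attack, so overlapping curves could conceal protection offset by harm. That offset is an inference, and results differ among labs, so she should check her own system.

I recommend repeating agent and solvent at 0, 250 and 500 µM dipyridyl in at least three independent runs. She should pair counts with hydroxyphenyl fluorescein cytometry of dispersed cells, including dye-free samples. Killing at each dose is log10(solvent count / agent count). Continued killing with baseline fluorescence would suggest that radicals are dispensable. Sustained or higher fluorescence would settle nothing.

She should also compare chelator-free killing and fluorescence with and without oxygen, using anaerobic inocula, purged feed and an obligate aerobe to verify anoxia.

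Meanwhile, the draft should read: "Killing was unchanged by dipyridyl, but radical suppression was not confirmed, so the role of hydroxyl radicals is unresolved."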